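One changed base under a PCR primer can make four copies of a gene read as three. The altered copy simply fails to amplify, and you get three again whenever you repeat the assay. The general point is that amplification reports the sequences it copies well, and gives no warning about the others.

Now let us go gene hunting.

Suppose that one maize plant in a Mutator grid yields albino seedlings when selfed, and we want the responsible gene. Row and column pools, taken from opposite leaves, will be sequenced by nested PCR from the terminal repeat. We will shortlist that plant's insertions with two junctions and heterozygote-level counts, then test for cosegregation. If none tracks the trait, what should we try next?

Notice that admission to our shortlist depends on how well a sequence amplifies. Any such test shuts out real but reluctant templates, and repeating it shuts them out again. A junction of our causal insertion could be like that fourth gene copy, and we might wrongly decide that the mutation is untagged.

Before buying more sequencing, reopen the rejected sites. Junctions differ enormously in yield, probably because each has its own repeat variant and flank, and something like a quarter of sites show just one end. The copy counter needs new primers, but we may already have our answer, since one end locates the gene and an insertion's yield is reproducible across pools.

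Sum the reads from either end, normalize the pools, and lower the cutoff to just above background in unrelated pools. Keep every site found in that plant's row and column alone, however faint. Then design a primer in whichever flank you have, and test those candidates for cosegregation with the albino trait.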